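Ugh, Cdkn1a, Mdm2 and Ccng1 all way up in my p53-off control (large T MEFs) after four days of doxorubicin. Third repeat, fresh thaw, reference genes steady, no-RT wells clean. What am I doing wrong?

Probably nothing. Those three genes rising together, three times over, is a real p53 response, and the weak point is treating large T cells as p53-off. Large T binds and inhibits p53 but leaves the gene intact, and four days of doxorubicin can activate enough of it to overcome that block.

These are the explanations I'd consider, in order:

1. Sustained damage is activating p53 that large T doesn't hold in check. A lower dose or a 6 to 24 hour exposure may preserve the block, but you'd need to show that for your line.
2. Large T levels fall during treatment, or cells with low expression preferentially survive. Blot and stain for it before and after doxorubicin. If it is patchy beforehand, reselect or subclone.
3. The line carries a variant that doesn't fully inhibit p53 under your conditions. Check the construct, particularly for temperature-sensitive tsA58, which works at 33°C, is partly impaired at 37°C and is inactive around 39°C.

The quickest decisive experiment is Trp53 siRNA against a nontargeting control, at about 10 to 20 nM, starting 48 hours before doxorubicin. Collect at 0, 24 and 96 hours, run the same qPCRs, and blot for p53, phospho-p53 (Ser18 in mouse, detected by most Ser15 antibodies), p21 and large T. Confirm that the knockdown lasts to the final time point. If induction largely disappears, it is p53. If only Cdkn1a persists, that part is probably p53 independent. Total p53 alone won't tell you much, because large T stabilizes it even in untreated cells.

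For a dependable negative control, use Trp53-null MEFs, or knock out Trp53 in this line with two independent guides, which keeps the background matched. Validate by loss of the protein and of target induction after doxorubicin. I wouldn't substitute pifithrin-alpha, as its inhibition is unreliable.

There's no need for a fourth identical repeat. Keep these results, and relabel the line as p53-inhibited.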